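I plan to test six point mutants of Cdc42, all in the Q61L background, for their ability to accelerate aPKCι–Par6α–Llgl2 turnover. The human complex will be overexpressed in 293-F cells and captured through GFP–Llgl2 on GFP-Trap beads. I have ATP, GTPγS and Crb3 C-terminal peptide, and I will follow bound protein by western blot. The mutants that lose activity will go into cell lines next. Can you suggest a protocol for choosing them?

The natural first attempt is to add each mutant with peptide and ATP straight to washed beads. However, ATP by itself releases around 80% of the aPKC–Par6 in a few minutes, even at 16 °C, so an inactive mutant could pass as functional. Preloading with Mg-ADP suppresses that background.

1. Work at 16 °C in buffer containing 10 mM MgCl2. Split one batch of beads between mock preincubation and 10 µM ADP.
2. Give each half 100 µM ATP, with or without 1.4 µM parental Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 peptide. These amounts work, though they may not be the best ones. Keep ATP itself, because aPKC and Par6 stay on the beads with AMP-PNP.
3. Blot bound protein at 2.5 and 15 minutes. Expect preloaded complex to lose little with ATP alone and to release fully in about 15 minutes with the regulators.
4. If you see that pattern, preload for every kinetic measurement. If release stays fast despite ADP, titrate its concentration or the loading time. If mock-treated complex is already stable in ATP and responds to the regulators, skip preloading.
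5. Run the mutants at equal concentration on a shared bead batch, sampling several times over 15 minutes. Include parental Q61L, ATP alone, and ATP with peptide and GTPγS but no Cdc42.
6. Normalize bound aPKC and Par6 to GFP–Llgl2 and time zero, and compare curves across independent preparations.

Describe the result as complex dissociation. Most isolated complex probably has an empty nucleotide pocket, letting ATP bypass a slow ADP release step that the regulators accelerate. Alternatively, free ADP may compete with ATP while the regulators loosen the Par6–Lgl contact. Preloading helps in either case.

Take forward the mutants that reproducibly release more slowly than parental Q61L, in runs where the ATP-only control stays mostly bound.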